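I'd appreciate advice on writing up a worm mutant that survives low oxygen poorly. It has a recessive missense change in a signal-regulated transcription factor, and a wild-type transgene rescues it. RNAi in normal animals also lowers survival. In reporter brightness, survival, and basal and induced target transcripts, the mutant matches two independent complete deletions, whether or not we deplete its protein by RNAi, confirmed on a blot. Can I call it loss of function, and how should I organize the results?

The usual argument runs from recessiveness, rescue and an RNAi phenocopy to loss of function. Its weakness is that a signal-controlled factor frozen as a repressor can pass all three tests. Such an allele, however, depresses targets further than a null does, and expression recovers when its product is removed.

Yours matches two deletions in every readout and stays the same after confirmed depletion. The protein shows no harmful activity, so go ahead and call the allele a loss of function.

Present the inheritance and rescue first, since they tie the phenotype to the gene. Next, plot wild type, the missense mutant and both deletions together, with separate panels for fluorescence, survival and transcripts at normal and low oxygen. Put the depletion result and its blot beside them. State that the allele behaves as a null in these assays.

Base your description of the normal protein on the deletions. Wherever they lose induction, you can report that the factor is required for that target's response. Classifying the allele needs no further experiments.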